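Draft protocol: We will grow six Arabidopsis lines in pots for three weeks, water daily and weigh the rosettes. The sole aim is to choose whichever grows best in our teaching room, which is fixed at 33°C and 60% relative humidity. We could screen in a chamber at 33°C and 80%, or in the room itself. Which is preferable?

Comments: Prolonged heat at ordinary humidity makes strongly drying air, which probably outpaces water uptake. Above about 32°C this stalls potted Arabidopsis, so measuring heat limits calls for at least 80% humidity.

That stalling may well happen here, but it can't mislead you. You are choosing a line for this very room, and one that fails there is unsuitable whatever the reason. A humid chamber could pick a winner that you couldn't use.

1. Randomise the pots in the teaching room, at its usual settings.
2. Water daily and weigh at three weeks.
3. Choose the best grower, if any is adequate, and record the result as performance in that room.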